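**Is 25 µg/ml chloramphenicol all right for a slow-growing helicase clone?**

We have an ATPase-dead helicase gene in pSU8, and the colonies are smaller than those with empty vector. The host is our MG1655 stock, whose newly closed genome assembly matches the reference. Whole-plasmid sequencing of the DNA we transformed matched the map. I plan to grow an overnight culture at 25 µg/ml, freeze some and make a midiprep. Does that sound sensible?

A plasmid preparation contains whichever versions of the plasmid prospered under selection, and these can include versions that have captured a mobile element from the host. For pSU8 and pSW vectors with burdensome inserts, the known example is IS10. Ordinary chloramphenicol concentrations can favour its insertion just before cat, leaving the cloned gene intact and the backbone 1.3 kb longer. That is why one starts at about 10 µg/ml in hosts such as XL1-Blue, or in cloning strains whose IS10 status is uncertain.

Your genome assembly settles the matter. Reference MG1655 has no IS10, your own stock matches it, and the sequenced plasmid brought none in. With no source of the element, there is no need to lower the dose on its account.

Go ahead at 25 µg/ml. Inoculate from a fresh, typical colony and freeze your stock from that first culture. Then do the normal diagnostic digest and confirm the helicase sequence, since a poorly tolerated gene can still pick up deletions or other inactivating mutations.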